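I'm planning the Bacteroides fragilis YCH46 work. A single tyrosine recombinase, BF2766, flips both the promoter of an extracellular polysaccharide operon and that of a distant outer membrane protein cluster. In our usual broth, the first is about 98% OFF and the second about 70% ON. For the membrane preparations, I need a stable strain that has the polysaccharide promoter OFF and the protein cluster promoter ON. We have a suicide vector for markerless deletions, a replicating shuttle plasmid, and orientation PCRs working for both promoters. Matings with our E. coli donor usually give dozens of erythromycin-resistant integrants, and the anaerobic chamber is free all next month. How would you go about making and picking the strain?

One recombinase flips both promoters, so deleting BF2766 should freeze each in whatever orientation it holds when the enzyme runs out. The question is whether the combination I want is common enough to pick directly.

With 70% of cells ON at the protein cluster and only 2% ON at the polysaccharide operon, the wanted state makes up 68 to 70% of the culture. A shared enzyme could couple the switches, but even the worst coupling removes only those two percentage points. Among eight independent deletants I would expect five or six correct ones, and the chance of finding none is about one in ten thousand. Using the shuttle plasmid to reshuffle orientations would add a mating and a curing step for nothing.

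Independence matters, though. If flipping is slow compared with colony growth, descendants of one integrant will mostly share its orientation. Dozens of integrants per mating let me avoid that cheaply by resolving several separately. Growth on plates might also shift the proportions, but it would take a severalfold drop to make a modest screen fail.

Leftover recombinase could keep acting after the gene is lost. However, it halves with each division, falling a thousandfold in ten generations, while a colony takes more than twenty to form. An early flip could give a mixed colony, which restreaking will resolve. Another recombinase might act weakly at these sites, but nothing given suggests that. The slow step is more likely to be finding second crossovers, and a month should accommodate the replica plating.

I would make the markerless BF2766 deletion in the wild type, resolve about eight integrants separately, and identify erythromycin-sensitive deletants by PCR. After restreaking, I would pick one showing only polysaccharide OFF and protein cluster ON in your orientation PCRs, and freeze it. My one further check would be to repeat those PCRs on a culture grown to membrane preparation scale. I am very confident you will find the strain, and fairly confident it will stay locked.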